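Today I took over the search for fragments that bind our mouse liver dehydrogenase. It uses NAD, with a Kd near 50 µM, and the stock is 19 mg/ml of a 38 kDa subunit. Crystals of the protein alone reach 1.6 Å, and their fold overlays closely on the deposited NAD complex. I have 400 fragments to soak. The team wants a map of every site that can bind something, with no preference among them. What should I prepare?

My instinct is to keep every pocket empty, but that could cost me the screen. PanDDA flags departures from the average density across crystals. Without NAD, its binding loops may sit differently in each crystal and bury real hits under false events. Neither sharp diffraction nor a good overlay excludes that. Nobody needs the NAD pocket, whose ligands would probably be unselective, so I expect to grow new crystals with NAD.

First I will compare the two structures around that pocket, looking for missing residues, weak density and high B-factors. If NAD orders the region, or I cannot tell, I will go with holo.

I will add 5 mM NAD before setting drops, tenfold over my 0.5 mM subunits. Twenty minutes on ice is only a precaution. Occupancy is L/(L + Kd), with L the free NAD in the drop, and I want over 95%. A fresh 1:1 drop leaves about 2.25 mM free, giving 2.25/2.30, or 98%. Substrates and inhibitors stay out because I want their pockets sampled.

Next comes a mock soak in 10% DMSO for 24 hours, matching my intended 100 mM fragment soaks. The NAD density and loop order must survive. If occupancy drops, NAD goes into the soak too.

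Before spending the library, I will run PanDDA on about 40 solvent-only crystals and a few fragment soaks. Repeated events on the same loops, especially without fragment, mean heterogeneity. I would then complete the ground-state model, termini included, and change the protein state if they persisted. The evidence for this approach comes from one enzyme, so the pilot is my real check, and I will promise no hit rate.

Finally, I will examine leftover density beside convincing ligands, since fragments can stabilize real alternative conformations. Weak hits may rest mostly on event maps, and inhibition will need its own assay.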